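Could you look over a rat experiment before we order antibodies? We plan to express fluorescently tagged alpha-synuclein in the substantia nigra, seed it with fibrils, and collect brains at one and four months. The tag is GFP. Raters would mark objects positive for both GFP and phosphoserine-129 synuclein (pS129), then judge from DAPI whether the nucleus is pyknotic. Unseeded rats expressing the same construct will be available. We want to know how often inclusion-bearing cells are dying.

Add a second count that ignores pS129. In seeded mouse cortex strongly overexpressing A53T synuclein-GFP, a few inclusions can lack this stain, often in pyknotic cells, so demanding it may hide deaths. Your rats could behave differently, so start with a pilot.

Set intensity and compactness thresholds for GFP on the unseeded animals. Mark inclusions with pS129 hidden, then score pS129 and nuclear shape. For each rat, calculate pyknosis among all inclusions and among stained ones.

If the figures agree, keep your rule. If they differ, apply an amyloid dye spectrally separate from GFP and DAPI, and look for engulfment, since the unstained objects might be debris or condensed GFP. Should they bind dye, lie outside engulfing cells and raise the estimate, try letting GFP morphology define inclusions.

Order NeuN, GFAP and Iba1 antibodies too. In those mice, long-lived non-neuronal hosts dominate late sections and can mask neuronal loss. Report both estimates by cell type at each harvest, listing unconfirmed objects separately, and finish the pilot before changing your definition.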